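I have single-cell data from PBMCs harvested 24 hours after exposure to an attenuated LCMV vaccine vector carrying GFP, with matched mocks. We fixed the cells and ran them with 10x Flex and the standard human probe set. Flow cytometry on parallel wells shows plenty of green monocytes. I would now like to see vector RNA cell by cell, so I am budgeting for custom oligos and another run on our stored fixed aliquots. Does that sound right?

A quick realignment would show essentially no vector-positive cells, wrongly suggesting that your green monocytes contain no vector RNA. Flex sequences ligated probe pairs, and the human set has none for LCMV or GFP. You do need the new run.

Custom oligos are usually an unnecessary expense when such cultures have gone through the 10x 5′ kit. Its oligo-dT primer captures arenavirus RNA despite the missing poly(A) tail, so extending the reference is enough. Your libraries were made without oligo-dT reverse transcription of cellular RNA, and they hold no such reads to recover.

Design probe pairs against NP, GP, L, Z and GFP following the manufacturer's guidance, and screen them for human matches. Confirm that your aliquots are within the recommended storage period. Add the probes at hybridization, and include their targets in both the probe set file and the reference. Try one exposed sample and its mock first, checking the mock for nonspecific signal and the exposed sample's empty droplets for ambient signal. Then process the rest and calculate positive fractions by donor and cell type.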